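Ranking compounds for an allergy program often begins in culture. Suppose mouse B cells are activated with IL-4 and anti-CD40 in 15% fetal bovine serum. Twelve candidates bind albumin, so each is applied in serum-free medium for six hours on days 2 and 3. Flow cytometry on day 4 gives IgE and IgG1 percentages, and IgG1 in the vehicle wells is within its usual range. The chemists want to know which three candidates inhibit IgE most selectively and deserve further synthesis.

Restore the IgE baseline before ranking. Serum supplies glucocorticoids that promote IgE switching, so these two withdrawals lower IgE even when IgG1 looks normal. Compounds that block the steroid's contribution could therefore be undervalued. Repeat the screen with about 100 ng/mL corticosterone or dexamethasone in drug and vehicle wells during both exposures. This restores switching without introducing protein that binds the candidates. Adjust the dose until vehicle IgE matches that of equally washed cells kept in serum. Then rank the candidates by IgE inhibition relative to IgG1 inhibition, using the supplemented vehicle as the reference.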